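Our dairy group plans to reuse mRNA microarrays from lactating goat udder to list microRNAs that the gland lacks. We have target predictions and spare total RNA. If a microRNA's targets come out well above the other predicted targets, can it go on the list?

**Best answer:** That would not be enough. In arrayed mouse tissues, raised targets identify microRNAs that are no scarcer, as far as measurements detect, than those with unshifted targets. It is lowered targets that carry information, marking higher average abundance in mouse and human tissues apart from heart.

The pattern isn't established in goats, but if it carries over, your list would include microRNAs the udder actually makes. Run validated microRNA RT-PCR assays on the spare RNA, provided its extraction retained small RNAs, and list the ones that measure low.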